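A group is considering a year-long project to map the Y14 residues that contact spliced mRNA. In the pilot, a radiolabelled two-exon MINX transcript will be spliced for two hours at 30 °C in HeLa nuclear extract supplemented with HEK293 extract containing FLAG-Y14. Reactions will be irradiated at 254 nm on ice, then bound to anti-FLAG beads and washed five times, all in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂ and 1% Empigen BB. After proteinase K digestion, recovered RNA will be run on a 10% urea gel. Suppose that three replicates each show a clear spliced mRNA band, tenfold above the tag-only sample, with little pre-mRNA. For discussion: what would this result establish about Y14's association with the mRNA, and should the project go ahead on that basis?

Tenfold enrichment over the tag-only sample argues against RNA simply sticking to the beads or antibody. The scarcity of pre-mRNA argues against indiscriminate binding and fits recruitment during splicing, provided that the input still contained appreciable precursor. Three replicates make a chance result unlikely.

Direct contact is a further claim, and it depends on the washes removing every RNA that is not covalently attached to Y14. Empigen BB is meant to supply that stringency, but it is a zwitterionic detergent mild enough to leave the antibody working, and stable protein assemblies can also survive it. The 200 mM salt is modest, while magnesium supports the nucleotide-bound state in which eIF4AIII clamps RNA. Y14 and Magoh lock that clamp within the exceptionally stable exon junction complex. Nothing in this procedure guarantees its disassembly.

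That matters because eIF4AIII holds the RNA in the assembled core, while the usual RNA-binding face of Y14 is occupied by Magoh. FLAG-Y14 could therefore recover spliced mRNA through its partners, whether that RNA was crosslinked to another subunit or not crosslinked at all. Irradiation does not resolve this, since no unirradiated sample is included. Proteinase K then destroys the evidence of which protein, if any, carried the RNA. Direct and indirect binding would give the same band.

The result would establish, with high confidence, that Y14 associates with complexes containing spliced mRNA. It would not establish that any Y14 residue touches the RNA, and indirect association is the likelier explanation. The year-long project should not go ahead on this basis. The pilot should first be repeated with and without irradiation, using uniformly labelled RNA, heating in SDS before dilution and capture, and RNase digestion followed by a protein gel. Mapping would be justified only by a UV-dependent labelled band attributable to FLAG-Y14.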